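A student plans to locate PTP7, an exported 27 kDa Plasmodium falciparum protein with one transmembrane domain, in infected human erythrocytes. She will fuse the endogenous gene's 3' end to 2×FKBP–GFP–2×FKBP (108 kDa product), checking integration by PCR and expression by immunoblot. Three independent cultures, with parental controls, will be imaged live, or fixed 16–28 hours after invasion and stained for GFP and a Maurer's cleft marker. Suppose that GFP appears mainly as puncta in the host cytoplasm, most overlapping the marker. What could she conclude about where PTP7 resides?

The first thing I'd weigh is the tag, which is about three times the mass of PTP7. Exported proteins must unfold to cross the vacuole membrane, and a bulky fusion can stall. However, that would leave fluorescence in the parasite or around its rim. To mislead her, the tag would have to allow export and then redirect the protein to clefts. Neither GFP nor FKBP carries a cleft-targeting signal, the N-terminus is untouched, and expression comes from the native promoter. FKBP is there to bind an FRB partner when rapalog is added, and she is supplying neither. Mistargeting is therefore unlikely to explain this pattern.

Fixation and staining also do more than preserve and label. Solvents or detergents can extract soluble protein and make the remaining membrane-bound pool look dominant, while antibodies can stick to exported structures or bleed between channels. But the live cells have met none of these reagents, so puncta there rule out a fixation artefact. Stained parental cells reveal nonspecific anti-GFP binding, marker bleed-through and autofluorescence, including any from haemozoin.

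Lastly, the tag could be clipped off, leaving her following GFP alone. Free GFP would be diffuse in the host cytoplasm or collect in the parasite's digestive vacuole, so it would not account for marker-positive puncta. A predominant band near 108 kDa on her immunoblot would settle this.

She could reasonably conclude that PTP7 is exported and resides mainly at Maurer's clefts 16–28 hours after invasion, as reported by an endogenous fusion. The puncta lacking the marker may be other trafficking structures, which would need their own markers to identify. Light microscopy won't distinguish the cleft membrane from closely attached vesicles or give the protein's topology, but the cleft assignment stands.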